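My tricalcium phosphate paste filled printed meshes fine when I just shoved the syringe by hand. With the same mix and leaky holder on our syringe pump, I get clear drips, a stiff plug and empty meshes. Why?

The pump is almost certainly pushing too slowly. Your hand shove moved the paste into the mesh before it could separate, whereas the pump gives water time to drain through the leaks. That produces the clear drips, and the powder left behind packs into a plug too stiff to flow.

- Match your hand speed. Time a manual fill and set the pump accordingly. For example, 2 mL in two seconds is 60 mL/min, which is beyond many syringe pumps. A wider syringe gives more flow but needs more force, so watch for stalling.
- Seal the holder with a gasket or PTFE tape, leaving a small air vent beyond the mesh. Keep any tubing short and wide.
- If you must run slowly, help the paste hold its water. Try about 1% methylcellulose or HPMC in the mixing liquid, provided your application allows it.

To confirm it, split one fresh batch and do a fast and a slow hand push through the same holder. If only the slow one plugs, speed is the cause. Clear out all the old plug first, since any remnant will act as a filter.

If the pump can't keep up, go back to filling by hand. A weighed dose, a timed stroke and a spacer to stop the plunger make that quite repeatable.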